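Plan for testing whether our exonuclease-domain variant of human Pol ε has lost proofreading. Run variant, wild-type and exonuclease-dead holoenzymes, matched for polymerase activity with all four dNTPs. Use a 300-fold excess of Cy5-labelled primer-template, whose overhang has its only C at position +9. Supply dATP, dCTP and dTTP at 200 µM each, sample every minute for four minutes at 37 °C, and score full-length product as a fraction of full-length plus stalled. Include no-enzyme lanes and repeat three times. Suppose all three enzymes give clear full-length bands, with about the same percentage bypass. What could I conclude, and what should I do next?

With dGTP omitted, the polymerase should stall opposite the C at +9, and getting past should require a misinsertion that escapes proofreading. Wild type ought therefore to bypass less than the exonuclease-dead enzyme. If those two look alike, the assay hasn't detected proofreading, and the variant's resemblance to either tells me nothing about its exonuclease.

Unequal enzyme loading is an unlikely explanation, since polymerase activities are matched and the score is a ratio among extended primers. Repeated attempts at stalled primers could erase a difference, but the 300-fold substrate excess and short time course work against that, provided most primer remains unused. The no-enzyme lanes would expose any labelled material already running at full length.

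I am less comfortable equating no added dGTP with nothing that pairs with C. Nucleotide stocks vary by source and age. They can carry trace dGTP, and dATP can deaminate to dITP, which pairs with C and would largely escape proofreading. With 600 µM total nucleotide, just 0.01% contamination supplies 60 nM. A polymerase this selective could use that in preference to the abundant wrong nucleotides, and with so little enzyme turning over, it need not run out. All three enzymes would then make similar amounts of full-length product without making a true mismatch.

That is a plausible explanation, though the gel wouldn't establish it. Some templates might lack the C through synthesis errors, and 200 µM nucleotide also favours mismatch extension over excision. Cleaner stocks might therefore leave the problem unsolved, whereas measuring excision directly avoids all three possibilities.

I would call the bypass result uninformative and next run the three enzymes without any dNTPs on a 5′-labelled primer-template carrying a terminal 3′ mismatch, following primer shortening over time. Wild type should excise and the dead enzyme should not. Given that separation, a variant tracking the dead enzyme has lost exonuclease activity, an intermediate rate indicates partial loss, and a wild-type rate means excision is intact on this substrate, although a subtler defect during synthesis would remain possible.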